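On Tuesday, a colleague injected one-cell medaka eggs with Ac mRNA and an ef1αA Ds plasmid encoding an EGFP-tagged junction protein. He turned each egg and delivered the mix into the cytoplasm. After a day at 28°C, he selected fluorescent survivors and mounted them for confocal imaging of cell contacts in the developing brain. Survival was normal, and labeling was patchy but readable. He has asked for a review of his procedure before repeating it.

Cytoplasmic injection is standard, and its drawback is lost yield when the goal is a one-day whole-egg lysate. For that purpose, an ef1αA Ds plasmid with Ac mRNA delivers over three times as much activity from the yolk, an advantage that β-actin plasmid and mRNA do not share.

Here, however, he is imaging brain cells. Protein made outside the embryo contributes nothing to those images, and plasmid placed in the yolk would reach the brain poorly. His procedure is sound. He should repeat it unchanged and choose healthy embryos with clearly labeled cells.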